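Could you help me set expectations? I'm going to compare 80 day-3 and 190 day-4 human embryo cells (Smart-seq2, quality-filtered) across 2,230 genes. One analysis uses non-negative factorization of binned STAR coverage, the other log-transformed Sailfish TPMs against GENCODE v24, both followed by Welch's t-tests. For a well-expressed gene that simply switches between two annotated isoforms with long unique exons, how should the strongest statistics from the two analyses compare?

The two analyses see much the same evidence in this case. Reads from the long unique exons form separate blocks of coverage, which factorization can capture as components that rise and fall between days. Those same reads let Sailfish assign abundance to the two annotated transcripts. Provided the TPMs are tested per transcript, each analysis should find one feature favouring day 3 and another favouring day 4. Summing TPMs to the gene could hide the switch.

One concern is that errors peculiar to Sailfish might weaken its statistic and make the gene look overlooked by annotation. That would require misassigning a substantial share of reads between the isoforms. Such errors matter most when transcripts are nearly identical, weakly expressed or missing from the reference. Here both are annotated, well covered and distinguished by long sequences, so changing the quantifier should alter the statistic only modestly.

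A second concern is that factorization coefficients and log TPMs have different distributions. Shared exons can blend components, while logarithms make zeros influential. These effects could shift the statistics noticeably, but they are unlikely to erase a clear switch in a well-expressed gene. Welch's statistic is unaffected by simple rescaling, and both analyses face the same biological variation among the same cells. With 80 and 190 cells and similar variances, it is about 7.5 times the standardised difference, so a separation of two standard deviations would give roughly 15 in either analysis.

The strongest statistics should therefore be large and broadly similar in magnitude, with positive and negative extremes in both analyses. The gene should lie near the diagonal when the two are plotted against each other, with no substantial advantage for factorization. A large excess for factorization would be expected mainly where the annotated transcripts fail to describe the changing region.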